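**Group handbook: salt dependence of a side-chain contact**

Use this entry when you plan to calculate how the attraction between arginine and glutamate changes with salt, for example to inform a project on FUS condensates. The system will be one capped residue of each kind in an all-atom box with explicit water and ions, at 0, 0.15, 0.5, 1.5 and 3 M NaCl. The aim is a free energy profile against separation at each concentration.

Run these calculations with the force field's normal electrostatics. A fourfold Coulomb weight belongs to the low-salt reference for full-length FUS in the coarse-grained HPS model with cation–π attraction, whose critical temperature is insensitive to deleting the standard term. Here, water and ions are represented explicitly, and the pair's attraction already weakens with salt without any multiplier.

1. Choose protein, water and ion parameters designed to work together, and keep them identical across the series. Salt concentration should be the only variable.

2. Build a box comfortably wider than twice the largest separation to be sampled. This limits interactions with periodic images.

3. Add equal numbers of sodium and chloride ions to reach each concentration. The residue pair is neutral overall, so it needs no extra counterions.

4. Use particle mesh Ewald electrostatics, with no Debye–Hückel term. The explicit ions supply the screening, and an implicit term would count it twice.

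5. Minimize the energy and equilibrate at the chosen temperature and pressure. Recalculate the concentration afterward, because the box volume will change.

6. Run umbrella windows along the distance between the charged groups, from contact out to a plateau. Make sure neighboring histograms overlap, since gaps make the profile unreliable.

7. Combine the windows with the weighted histogram method. Add 2k_BT ln r to the raw distance profile unless the software already does so, because larger separations have more volume available. Set the plateau to zero to give the curves a common reference.

8. Estimate uncertainty from independent repeats, since side-chain orientations and nearby ions can relax slowly.

9. Plot the depth of the contact minimum against NaCl concentration, which shows the weakening directly. Report that trend as the pair's salt response in the unmodified force field.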